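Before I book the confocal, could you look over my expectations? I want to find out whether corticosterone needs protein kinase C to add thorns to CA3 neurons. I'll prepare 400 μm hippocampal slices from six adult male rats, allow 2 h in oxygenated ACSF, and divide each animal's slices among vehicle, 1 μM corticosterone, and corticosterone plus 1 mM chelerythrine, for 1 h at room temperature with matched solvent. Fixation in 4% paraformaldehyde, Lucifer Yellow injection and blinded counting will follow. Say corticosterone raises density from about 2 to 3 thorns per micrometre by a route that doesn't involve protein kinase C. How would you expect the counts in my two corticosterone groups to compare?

Let's follow a CA3 neuron through the afternoon. It is cut from many of its connections, recovers for two hours in oxygenated ACSF, and then meets corticosterone. On our assumption, it adds thorns without needing protein kinase C, so selectively inhibiting that kinase should leave us with about 3 per micrometre in both groups.

But our neuron in the third dish meets 1 mM chelerythrine. This compound is normally used on cells at roughly 1 to 10 μM, so we are at least a hundredfold higher. It is a membrane-permeant cation that reacts with thiols, damages mitochondria and can trigger rapid cell death at tens of micromolar or less, independently of protein kinase C. Over the hour, we should expect ATP to fall, calcium control to fail and dendrites to bead. Building thorns requires energy and orderly actin assembly, so our neuron will probably stop making them and may lose existing ones before fixation.

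Could room temperature or slow diffusion into a 400 μm slice protect it? Those would need to cut the effective exposure by around a hundredfold, and the cells accessible to injection and imaging lie relatively near the surface. Matched solvent doesn't control for this injury. Nor does successful Lucifer Yellow filling prove health, because we inject after fixation. With no chelerythrine-only group, general suppression would look just like a specific block.

So we should expect about 3 thorns per micrometre with corticosterone alone, and near or below 2 with chelerythrine, possibly with dendrites too damaged to count. That would falsely suggest a requirement for protein kinase C. Before booking, let's check whether 1 mM was meant as the stock, reduce it to roughly 1 to 10 μM, and add an inhibitor-only group with a viability check. Any block should then be confirmed with an unrelated inhibitor, such as bisindolylmaleimide I.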